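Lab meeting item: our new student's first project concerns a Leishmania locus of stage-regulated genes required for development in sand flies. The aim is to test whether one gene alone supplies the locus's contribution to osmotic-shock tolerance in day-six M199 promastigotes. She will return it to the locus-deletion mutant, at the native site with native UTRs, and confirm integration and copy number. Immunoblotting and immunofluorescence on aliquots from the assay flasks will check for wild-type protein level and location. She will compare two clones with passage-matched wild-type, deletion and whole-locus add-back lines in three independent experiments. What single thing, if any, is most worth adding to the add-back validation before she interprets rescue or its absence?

The experiment asks whether one gene can do the whole locus's job in one assay, so the validation must make both rescue and its absence interpretable. The likeliest route to a false negative is a correctly integrated gene that is poorly expressed. Leishmania regulates expression largely after transcription, and a gene separated from its neighbours might not behave normally even with native UTRs. Here, however, protein level and location are checked against wild type in the assay flasks themselves. Underexpression or mistargeting would be seen, as would overexpression capable of forcing an artificial rescue.

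A second possibility is that the lines differ for unrelated reasons, since transfection and culture can alter chromosome copy number. Passage matching limits drift, two clones guard against a clonal accident, and the whole-locus add-back shows whether the defect is reversible in this deletion background. An inactivating point mutation could escape the antibody checks, but that is remote with a routinely sequenced construct.

Developmental stage also matters, because day-six cultures are mixtures of forms that may differ in osmotic tolerance. A large shift would probably alter the abundance of this stage-regulated protein or the proportion of cells stained, and chance differences between flasks are covered by three independent experiments. If the gene restores tolerance by restoring differentiation, it still supplies the locus's contribution. Expression could differ in the sand fly, but the claim concerns M199 promastigotes, exactly where expression is being verified.

Provided the deletion shows a defect that the whole locus corrects, equivalent rescue in both clones would indicate that the gene is sufficient without the rest of the locus. Partial or absent rescue, despite normal protein level and location, would indicate that something else in the locus is needed. The remaining risk of misreading either outcome is small, so nothing needs adding and she should proceed as planned.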